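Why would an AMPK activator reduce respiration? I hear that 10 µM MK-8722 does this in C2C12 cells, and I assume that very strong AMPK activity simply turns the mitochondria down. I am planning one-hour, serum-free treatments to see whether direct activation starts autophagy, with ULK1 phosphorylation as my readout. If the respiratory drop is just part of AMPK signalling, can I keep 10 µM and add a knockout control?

The drop is real, and you should change the dose. Under your conditions, 10 µM decreases both respiration and mitochondrial ATP production, without any obvious loss of cells. At 1 µM, neither decreases.

Those facts don't tell us how the compound impairs mitochondria, so you can't assume that excess AMPK activity is responsible. There is reason to think the influence runs from the mitochondria to AMPK. In HEK293T/17 cells overexpressing the kinase, 2.5 µM increases Thr172 phosphorylation, and roughly half of the increase needs a working AMP-sensing site in the γ1 subunit. Probably the impaired mitochondria let AMP build up, which then activates AMPK indirectly.

Your ULK1 signal at 10 µM could therefore include a response to energy stress. Losing it in a knockout would show that it needs AMPK, but both routes of activation vanish with the kinase, so you would not know which one you had been watching.

Here is what I would do.

1. Pencil in 1 µM. It spares respiration, but you need to see whether it signals strongly enough in your hands.

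2. Treat for your planned serum-free hour with vehicle and 0.1, 0.3, 1, 2.5 and 10 µM, the last purely as a reference. Give every well the same DMSO, and include phenformin as a control for energy stress.

3. Blot for phospho-ACC and phospho-Thr172. Take a stronger Thr172 band as a prompt to look closer. It doesn't prove stress, because drugs like this one can also directly slow the site's dephosphorylation.

4. Should ACC reach its ceiling while Thr172 is still flat, do the ULK1 experiment at the first dose that reaches it.

5. Should the bands strengthen together, measure oxygen consumption or AMP/ATP at the lowest dose with a strong ACC response. If the cells are stressed, go lower or try another activator. If they seem unstressed, regard the dose as provisional, since AMPK may buffer a slight ATP shortfall, and use it for your ULK1 blots.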